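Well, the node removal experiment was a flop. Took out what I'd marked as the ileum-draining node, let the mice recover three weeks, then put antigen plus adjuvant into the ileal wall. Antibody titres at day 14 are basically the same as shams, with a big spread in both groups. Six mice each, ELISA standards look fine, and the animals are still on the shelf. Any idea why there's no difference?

Most likely the antigen still reached other lymphoid tissue. Serum titre pools responses from the whole animal, so it can easily hide the loss of one node. Keep the mice, because they can tell you which of these happened.

1. Drainage rerouted. Three weeks is enough for cut lymphatics to reconnect to neighbouring nodes. If so, challenge sooner, at around seven to ten days with matched shams, or remove the whole group serving that segment.
2. A draining node was left behind. The ileum normally drains to the last of the closely packed small-intestinal nodes, and Evans or Chicago blue can spread enough to mark the wrong one. Next time, trace from the exact challenge site, remove every node that fills directly, and confirm the excised tissue is node.
3. The injections varied. Peritoneal leakage primes elsewhere, while luminal delivery loses much of the dose, which could explain the spread in both groups. Use 1 to 2 µl through a fine needle and require a persistent bleb.
4. The readout missed a partial effect. Six variable mice per group will reveal only a large difference, and a delayed response may catch up by day 14. Analyse log titres, size the next study from that variance and add a day 7 bleed.

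The quickest check, if your protocol covers it, is to inject 10 µl of black Chinese calligraphy ink, such as AMI, at the original site under terminal anaesthesia. It stays local and normally reaches the node within seconds, whereas India ink may not drain even through intact lymphatics. Brands may differ, so confirm yours drains in shams first. Nodal tissue filling at the excision site suggests incomplete removal. Vessels crossing the scar to another node suggest rerouting, while a normal-looking route to an intact node suggests you missed it originally.

From the same animals, collect serum, faeces, individual mesenteric nodes, nearby Peyer's patches, spleen and mediastinal nodes. Antigen-specific ELISpot or germinal centre staining can help locate the response, with strong mediastinal involvement pointing towards leakage. Faecal IgA may show a difference that serum missed.

If removal and delivery both hold up, that node may simply be dispensable for serum antibody, and early local T cell priming would be a better endpoint.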